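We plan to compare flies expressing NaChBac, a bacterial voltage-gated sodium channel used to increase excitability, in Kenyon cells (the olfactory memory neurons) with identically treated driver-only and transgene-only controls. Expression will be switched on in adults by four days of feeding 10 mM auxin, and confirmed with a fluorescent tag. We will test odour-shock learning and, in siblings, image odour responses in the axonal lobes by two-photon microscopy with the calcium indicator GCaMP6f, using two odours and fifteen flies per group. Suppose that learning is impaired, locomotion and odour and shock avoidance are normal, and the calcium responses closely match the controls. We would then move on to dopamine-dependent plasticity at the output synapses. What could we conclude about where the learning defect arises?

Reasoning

Auxin reaches the whole fly and could affect behaviour, but the controls drink it too, and normal locomotion and avoidance argue against general sickness or sensory failure. Adult induction likewise makes miswiring during development unlikely. We could reasonably attribute the impairment to NaChBac expression in Kenyon cells.

The harder question is what survives the conversion of voltage into fluorescence. NaChBac inactivates over hundreds of milliseconds, whereas native sodium channels do so in about a millisecond. It can therefore replace brief spikes with long plateaus, which inactivate native channels, and four days also allows cells to reduce their own sodium current in compensation. The tag confirms that the protein is present without showing that excitability rose. GCaMP6f reports calcium accumulated over hundreds of milliseconds, so a few prolonged depolarisations could look like a normal train of spikes. Transmitter release depends steeply on brief, local calcium peaks, and could differ greatly between those two cases.

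Measuring across a lobe also loses the identity of the responding axons. Five percent of cells each giving two units of signal produce the same total as ten percent giving one. Learning depends on sparse, distinguishable odour patterns, so the code could deteriorate while both odours gave normal averages. Sampling noise worries us less. Fifteen flies per group gives about 80% power for a difference of one standard deviation, and adding flies would not recover information that the measurement discards.

We could conclude that adult NaChBac expression impairs learning without detectably changing bulk axonal calcium responses, but we could not place the defect at the output synapses or in dopamine-dependent plasticity. We are confident of that limit, and altered Kenyon cell firing remains a serious risk, though unproven. Before moving on, we should make whole-cell recordings after the same induction, examining spike number and shape during current injection and odour delivery. If those are normal, imaging individual cell bodies for sparseness and odour overlap would tell us whether plasticity is the right next target.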